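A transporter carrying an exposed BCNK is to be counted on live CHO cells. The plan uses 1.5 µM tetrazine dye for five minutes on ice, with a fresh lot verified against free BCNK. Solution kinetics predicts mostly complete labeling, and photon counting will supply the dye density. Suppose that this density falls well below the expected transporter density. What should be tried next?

Spoiled dye would be most people's first thought, but the lot's reactivity is verified.

The weaker link is a forecast made in one physical setting for use in another. Such forecasts preserve the original conditions, whether or not they still apply. A diamide dose that Bacillus survives in broth can leave agar plates bare, probably because isolated cells cannot clear the chemical as a whole culture does. Here the forecast assumes that membrane proteins react as readily as dissolved molecules. If they do not, good expression will look poor, and a sound construct may be abandoned.

On HEK293T cells, labeling can show a burst of one or two minutes followed by a slow rise, reaching about 20%. More dye, time or warmth brings diminishing returns, and concentrations above 1.6 µM can harm cells. Laboratories' findings are mixed, and the same behavior in CHO cells is a suspicion to test.

The next step is therefore to measure the labeled fraction under the existing conditions. Attach eGFP to a cytoplasmic end, and determine the brightness of eGFP and of BCNK-reacted dye at the imaging settings. In 15–40 cells, use one membrane mask and calculate each molecule number as mean counts divided by dwell time and brightness. Divide eGFP by 0.8, and use the dye-to-eGFP ratio to correct the density.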